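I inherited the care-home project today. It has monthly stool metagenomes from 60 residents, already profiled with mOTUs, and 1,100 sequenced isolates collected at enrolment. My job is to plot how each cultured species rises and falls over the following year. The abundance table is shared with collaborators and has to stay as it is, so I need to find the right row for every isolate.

A rushed set of plots could show a flat zero, or a neighbour's trajectory, for a species that was there all year. That could happen if I picked rows by nearest reference genome. mOTUs counts marker genes, and it may put a whole group of related isolates in a different cluster than average nucleotide identity (ANI) does. Matching database releases won't guarantee agreement, and a second whole-genome tool won't tell me what the profiler reports.

I'll still start with FastANI against each cluster's centroid or representative genome from our release. My provisional label will be the best hit above 94% ANI with over 30% of query fragments matched. Those are working cutoffs for gut species bins, and I can't assume they suit mOTUs equally well.

The essential job is feeding the profiler genomes whose origin I know. I'll take every ANI failure and four random isolates from every cluster, however convincing its matches. Four is an untested choice. For each genome separately, I'll have ART simulate tenfold coverage at our read length, then run the project's exact mOTUs version, database and settings. One cluster should dominate. If several are substantial, I'll look for contamination or ambiguous markers.

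Next I'll tabulate one label against the other, which also measures our mismatch rate. Agreements stay. A unanimous alternative replaces the label for the whole group. A split means profiling all its members and deciding one by one. ANI failures take the profiler's answer, and anything unassigned by both drops out.

My sheet will keep both labels and the final choice, and I'll join on the full identifier as printed. Before plotting, I'll revisit frequently cultured species that never appear. Any that mOTUs misses in their own simulated reads get marked as unknown abundance. This makes our tables compatible without settling the taxonomy.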